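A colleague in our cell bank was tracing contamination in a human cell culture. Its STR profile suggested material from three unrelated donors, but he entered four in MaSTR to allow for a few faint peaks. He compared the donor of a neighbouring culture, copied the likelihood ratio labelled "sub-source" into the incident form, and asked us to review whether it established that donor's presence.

A real donor occupies the same mixture component at every locus. The figure he copied, the Simple likelihood ratio (LR), ignores this. If his fourth contributor is surplus, expect it to exceed 1 even for absent donors. He should report the Overall LR, although it is labelled "sub-sub-source". It multiplies locus LRs within each position and averages those products, so it addresses presence anywhere in the mixture. Absent donors generally remain below or near 1. Evidence for this behaviour is limited, so he should check known blends with one extra contributor specified.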